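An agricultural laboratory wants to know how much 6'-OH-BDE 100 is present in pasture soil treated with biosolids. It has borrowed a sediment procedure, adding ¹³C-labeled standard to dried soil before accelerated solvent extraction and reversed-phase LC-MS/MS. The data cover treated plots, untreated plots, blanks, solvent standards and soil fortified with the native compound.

Most analysts would integrate just the peak matching the standard. However, this extraction of sediment promotes conversion of native and labeled compound into an unidentified, slightly earlier OH-pentaBDE. Whether soil behaves similarly needs checking, so compare fortified soil with a standard in both channels.

If the product appears, then recovered compound equals surviving parent plus product. Converting half would halve the parent signal, potentially hiding trace residues, while leaving the two-peak total intact. That argument assumes comparable responses, which remain unproven.

It follows that every injection needs R = (native parent + product areas)/(labeled parent + product areas). Let its own labeled peaks fix the two positions, and accept native signals only with coelution and the confirmation transition. Fit standard R against the native/labeled concentration ratio for slope a and intercept b. Soil then contains [(R − b)/a] × M/W ng/g, for M ng of label and W dry grams.

Note product-only findings, compare product fractions between channels, and give summed-area spike and label recoveries, because addition may not remove all bias.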